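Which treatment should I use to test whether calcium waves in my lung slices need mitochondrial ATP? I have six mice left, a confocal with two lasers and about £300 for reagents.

Use oligomycin, with an antioxidant control. It blocks ATP synthase while preserving mitochondrial membrane potential, whereas FCCP also disrupts mitochondrial calcium uptake. Start at 5 µM for 20 to 30 minutes, since slices often need more than cultured cells.

1. Buy oligomycin first, then the antioxidant MitoTEMPO and TMRE, and borrow a little FCCP and a total reactive oxygen species (ROS) probe. Small packs should roughly fit your budget if you already have the calcium dye.
2. Use one mouse to compare 1, 5 and 10 µM, choosing the lowest concentration that gives the full effect, because high doses have other targets.
3. Check separate slices with about 25 nM TMRE, assuming your second laser is 543 or 561 nm. The signal should hold or rise with oligomycin and collapse with FCCP.
4. For each remaining mouse, run about three oligomycin and three matched DMSO slices, keeping glucose, temperature and agonist dose constant. Use separate slices because oligomycin barely washes out, and clean the chamber with ethanol between them.
5. Run both groups with 10 µM MitoTEMPO too, since oligomycin can suppress arterial waves by raising ROS. This may not hold in lung, so check ROS in spare slices.
6. Measure wave frequency and the fraction of responding cells, then compare paired mouse averages.

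Losing waves with potential preserved and ROS controlled supports a need for mitochondrial ATP, whereas rescue by MitoTEMPO implicates ROS. In airway smooth muscle, finish with 20 mM caffeine to check whether stores remain full. If waves persist, glycolysis may be compensating, so repeat with glucose replaced by 5 mM pyruvate, with and without oligomycin. Slices generally keep overnight, so this needn't cost another mouse.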